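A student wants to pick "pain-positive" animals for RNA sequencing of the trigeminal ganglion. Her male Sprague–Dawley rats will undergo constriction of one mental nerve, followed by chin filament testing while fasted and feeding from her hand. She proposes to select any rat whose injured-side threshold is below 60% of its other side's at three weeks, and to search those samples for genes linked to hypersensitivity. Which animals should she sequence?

**1. What would her rule select?**
It would largely select rats whose uninjured side had changed. In this preparation that side's threshold roughly doubles by three weeks while the injured side's stays stable, so her gene list would be wrongly labelled.

**2. What should she measure?**
She needs three preoperative baselines per side, shams and repeated postoperative tests. Her filaments should reach 40 g, because chin thresholds lie near or above 15 g.

**3. Which rats qualify?**
Only those whose injured side falls against its own baseline and shams qualify. She should expect few or none, and in that case sequence constricted versus sham rats as a study of nerve injury.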